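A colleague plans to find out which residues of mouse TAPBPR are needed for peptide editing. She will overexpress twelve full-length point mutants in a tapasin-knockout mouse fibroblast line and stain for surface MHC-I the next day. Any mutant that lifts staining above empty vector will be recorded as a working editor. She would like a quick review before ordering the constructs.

Build the mutants as fusions of the TAPBPR luminal domain to the HLA-G transmembrane domain, and test that format in the fibroblasts before ordering all twelve.

The concern comes from human TAPBPR and HLA-A\*02:01 in tapasin-knockout Expi293F cells. There, the overexpressed intracellular protein restores surface MHC-I even with the TN6 mutation, which disrupts binding to folded MHC-I. In the fusion, wild type rescues and TN6 does not. If the mouse system behaves similarly, her plan could record defective mutants as working editors.

She should first transfect empty vector, the wild-type fusion and its TN6 counterpart, then measure surface MHC-I and total and surface TAPBPR at 24 hours. If only wild type rescues at matched expression, she can score the panel as (mutant − vector)/(wild type − vector) and confirm hits with purified protein.

The mouse fusion does not rescue HLA-A\*02:01, and a failure on mouse MHC-I would not prove it inactive. Until her controls separate, she should assign editing activity by fluorescent peptide exchange with purified ectodomains.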